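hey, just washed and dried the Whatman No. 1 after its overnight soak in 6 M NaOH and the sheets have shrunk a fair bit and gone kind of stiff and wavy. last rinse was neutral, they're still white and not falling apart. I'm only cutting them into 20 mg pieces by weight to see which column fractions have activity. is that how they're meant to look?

Yes, that's how they're meant to look. NaOH at that strength mercerises the paper, swelling the fibres and converting much of the cellulose I to cellulose II, so the sheets dry smaller, stiffer and wavy. White, intact and rinsed to neutral means they're ready to use.

Cutting by weight takes care of the shrinkage. Keep the pieces roughly the same shape, use one batch across the whole column run, and check that the reaction mixture wets each piece fully, since curled ones can sit above a small volume. If the waviness makes cutting awkward, dampen the sheets with water and dry them between blotters under a heavy book.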